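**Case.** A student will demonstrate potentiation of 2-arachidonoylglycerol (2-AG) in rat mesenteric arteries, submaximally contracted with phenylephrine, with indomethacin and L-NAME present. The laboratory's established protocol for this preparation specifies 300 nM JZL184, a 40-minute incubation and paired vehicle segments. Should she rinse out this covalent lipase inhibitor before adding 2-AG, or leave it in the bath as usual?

**Solution.** Conversion of 2-AG products into vasoactive prostanoids might seem a concern, but indomethacin blocks that route.

Leaving an inhibitor present during a measurement raises another question, because any additional effect on the readout will be ascribed to its target. For that to happen, there must be enough drug to produce the additional effect. Micromolar JZL184 carries this risk, as it reportedly relaxes these arteries on its own, by an unknown mechanism, and could imitate potentiation.

That relaxation, however, is reported above 300 nM. Her protocol stays within the limit, in the very vessel and conditions where this dose works. Rinsing would add a disturbance for no clear gain. She should leave 300 nM in the bath, allow the 40 minutes, add 2-AG cumulatively from 1 nM to 10 µM, and expect greater relaxation than with vehicle.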